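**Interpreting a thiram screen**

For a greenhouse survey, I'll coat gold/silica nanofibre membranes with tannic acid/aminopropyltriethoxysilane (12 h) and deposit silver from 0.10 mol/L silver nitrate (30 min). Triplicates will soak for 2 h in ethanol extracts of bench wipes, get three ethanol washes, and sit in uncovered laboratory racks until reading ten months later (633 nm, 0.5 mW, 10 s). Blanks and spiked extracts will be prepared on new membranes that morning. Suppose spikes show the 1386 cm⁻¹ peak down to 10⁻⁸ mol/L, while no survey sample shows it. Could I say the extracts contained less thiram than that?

The detection limit describes thiram freshly adsorbed on new silver, so the question is whether a survey membrane is still in that state when it is read. During the soak, thiram reaches the silver, splits at its disulfide bond and binds through sulfur as dithiocarbamate. That attachment should survive the ethanol washes, which the spikes also undergo.

The bound molecules then spend about 300 days exposed to oxygen, humidity, light, ozone and traces of sulfur gases. The silver beneath them tarnishes, and its fine gaps and sharp features reshape, weakening the hot spots that supply most of the signal. The dithiocarbamate can itself oxidise, decompose or be displaced, while airborne organics and dust settle on top. The tannic acid coating may slow this, but a surface open enough to admit thiram is also open to air, and trace thiram covers too little of it to form a protective film.

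A loss of only a few fold would invalidate a limit of 10⁻⁸ mol/L. Unprotected nanostructured silver commonly loses much of its enhancement within weeks to months, so a tenfold or greater loss is a reasonable rough expectation here, and complete loss of the peak is plausible. The spikes and blanks made that morning experience none of this ageing and cannot reveal it.

The extracts therefore cannot be said to have contained less than 10⁻⁸ mol/L thiram. Samples well above that level could read as blank, making the negatives inconclusive. Membranes should be read within about a day of loading, alongside spikes prepared at the same time. If the delay is unavoidable, the wipes or extracts should be stored sealed, dark and frozen, with spiked portions to measure recovery, and loaded onto fresh membranes on the reading day. Any limit for stored membranes must come from spikes that spent the same ten months in the same racks.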